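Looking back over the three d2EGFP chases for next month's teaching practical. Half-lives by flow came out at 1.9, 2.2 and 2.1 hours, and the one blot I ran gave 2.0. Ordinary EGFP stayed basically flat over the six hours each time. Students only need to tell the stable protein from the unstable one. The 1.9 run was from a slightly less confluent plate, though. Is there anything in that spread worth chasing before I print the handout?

No, there's nothing there worth chasing, so go ahead and print it. Half-lives of 1.9, 2.2 and 2.1 hours average about 2.1, with a standard deviation of 0.15, which is very good agreement for independent chases. They match the roughly two hours expected for d2EGFP, your blot agrees by a different method, and the flat EGFP control gives you exactly the contrast the students need.

The 1.9 run is only ten minutes below the mean, and small differences in sampling time, gating or background subtraction can easily account for that. It gives you no reason to blame confluence or change how you seed the plates.

For the handout, I'd give the expected results like this:

- d2EGFP has a half-life of about two hours, so roughly half the starting signal should remain at two hours, a quarter at four and an eighth at six.
- Ordinary EGFP should change very little over the same six hours.
- Estimates will vary between groups, and the stable and unstable proteins can be identified from the shapes of their curves.

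If the students are plotting their own data, have them subtract the background of nonfluorescent cells and then express each sample as a percentage of its own time zero. That stops autofluorescence from making the decay look slower, and puts both proteins on the same scale even though d2EGFP will probably start dimmer.

Their numbers will probably scatter more than yours, but a roughly eightfold drop beside a flat line leaves plenty of room for beginners' pipetting. Keep one of your existing runs handy as a spare dataset for any group that loses a sample.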